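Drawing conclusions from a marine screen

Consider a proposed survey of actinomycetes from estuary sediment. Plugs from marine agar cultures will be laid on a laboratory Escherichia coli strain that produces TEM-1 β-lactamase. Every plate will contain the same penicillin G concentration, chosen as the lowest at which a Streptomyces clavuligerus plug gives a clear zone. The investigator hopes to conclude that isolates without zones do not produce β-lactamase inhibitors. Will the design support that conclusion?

A penicillin concentration that reveals one inhibitor producer can leave another unseen. On Klebsiella pneumoniae ATCC 15380, 6 µg/mL suffices for S. clavuligerus, but soy agar plugs of Streptomyces pratensis act mainly at 60 µg/mL. Tuning an assay to its positive control therefore cannot justify the proposed conclusion.

Whether a higher dose helps with E. coli and marine isolates has to be checked directly. In the Klebsiella assay, plugs from one culture are compared at 0, 6 and 60 µg/mL. A reasonable starting adaptation is no penicillin, the planned dose and ten times that dose. The indicator must form an even lawn at the highest concentration, which should be reduced if it does not, and sterile marine agar must cause no clearing.

Zones that require penicillin identify candidates, whereas zones without it show antibacterial activity that can obscure an inhibitor. Confirmation requires a methanol extract that blocks nitrocefin hydrolysis by cell-free enzyme when the solvent alone does not.

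The investigator should run all three concentrations and report blank isolates as having no detected activity with that indicator, medium and culture age.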